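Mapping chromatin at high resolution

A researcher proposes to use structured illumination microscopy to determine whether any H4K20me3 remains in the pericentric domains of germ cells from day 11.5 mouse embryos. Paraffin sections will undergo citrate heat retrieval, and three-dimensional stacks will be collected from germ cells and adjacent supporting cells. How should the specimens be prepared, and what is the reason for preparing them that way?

An image records only the mark that the preparation makes detectable. In these germ cells H4K20me3 is reduced but present, yet routine sections show it faintly or not at all while somatic nuclei look normal. Citrate retrieval alone does not prevent this, and finer resolution is no test of the preparation.

After dewaxing, post-fix on the slide for 30 minutes at 37 °C, keeping the retrieval in the protocol. Give an adjacent section 10 minutes at room temperature. Co-stain both for a germ cell marker, then acquire and reconstruct them identically. Foci that appear only with extended fixation were falsely absent from the other section. Confirm the difference between cell types in nuclear spreads, because extra fixation does not recover every target.

The treatment is known to preserve the signal, but the reason is unsettled. The epitope may be less available in germ cell chromatin, or a less sensitive preparation may just miss an already weak mark. The choice does not depend on either explanation. Map the domains in the longer-fixed sections, and report the mark as present if these or the spreads reveal it.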